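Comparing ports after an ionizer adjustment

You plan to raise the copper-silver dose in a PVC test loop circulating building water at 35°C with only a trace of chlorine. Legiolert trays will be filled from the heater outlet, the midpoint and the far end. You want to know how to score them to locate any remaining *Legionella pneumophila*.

Wells change color when the substrate reacts, which can happen without *L. pneumophila*, probably through other bacteria. False positives can repeatedly saturate one port while another reads truly, though this pattern is known from only one port. Before discarding trays, check five to ten random positive wells from each by *L. pneumophila* qPCR, with a spiked aliquot. Cover all three ports initially, then saturated, surprising or decisive trays. Report counts where wells consistently confirm. Where they fail but the spike amplifies, keep confirming and rely on plates and confirmed results.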